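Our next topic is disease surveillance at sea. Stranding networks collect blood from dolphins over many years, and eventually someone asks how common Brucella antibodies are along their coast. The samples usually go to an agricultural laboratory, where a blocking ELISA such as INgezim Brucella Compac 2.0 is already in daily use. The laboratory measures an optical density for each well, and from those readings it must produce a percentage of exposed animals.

Test dolphin sera with this kit at a final dilution of 1:20, and retain the 40% cut-off. Each well gets 95 µL of diluent and 5 µL of serum. Your percent inhibition is 100 × (1 − sample optical density / negative control optical density).

Why depart from the laboratory's routine? Whatever keeps the kit's antibody off the plate gets counted as Brucella antibody, and dolphin serum seems to carry some unrelated blocking activity. The livestock dilutions leave enough of it to misclassify perhaps a quarter of unexposed animals at 1:5, and several in a hundred at 1:10. Where exposure is rare, those errors could outnumber your real cases. But dilution weakens true antibody too, and by 1:40 infected dolphins begin slipping through.

Please write "provisional" beside 1:20 in your notes. Its sensitivity is poorly known, especially in early infection, and degraded carcass sera may behave differently from fresh ones. You can test it yourselves by taking culture-confirmed sera and dozens of securely negative sera through those four dilutions. You want no false positives and, given that, the most true ones. If you change the kit or the species, do that exercise afresh.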